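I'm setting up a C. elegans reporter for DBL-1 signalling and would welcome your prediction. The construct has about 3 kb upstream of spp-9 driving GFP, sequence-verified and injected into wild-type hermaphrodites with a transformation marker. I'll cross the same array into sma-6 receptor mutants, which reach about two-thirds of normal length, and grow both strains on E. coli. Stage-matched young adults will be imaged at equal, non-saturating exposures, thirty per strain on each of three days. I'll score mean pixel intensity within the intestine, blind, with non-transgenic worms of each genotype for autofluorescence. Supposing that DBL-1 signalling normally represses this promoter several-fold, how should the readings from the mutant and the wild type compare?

Comparing mean GFP intensity is a method built around animals of similar size, and it assumes comparable optical depth and cell volume. The sma-6 mutants only partly meet that assumption. A thinner intestine gives less signal per pixel in widefield imaging, while the same amount of GFP in smaller cells would give more.

To hide several-fold derepression, the mutant intestine would have to be several times thinner. Even proportional shrinkage would leave it about two-thirds as thick. In the other direction, unchanged total GFP in a smaller projected area could raise the mean roughly 1.5- to 2-fold, but protein synthesis generally scales with cell size, so the real effect should be smaller. Geometry could shift the ratio but is unlikely to erase or reproduce a several-fold change.

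Array mosaicism also adds scatter, but crossing in the same array keeps its composition comparable, and ninety animals per strain should average out the variation.

The sma-6 mutants should therefore show clearly brighter intestinal GFP than wild type, probably several-fold after subtracting each genotype's autofluorescence, because losing the receptor relieves repression of spp-9. The reporter reads inversely, with brighter worms indicating less DBL-1 signalling, and the measured ratio will only approximate the change in promoter activity.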